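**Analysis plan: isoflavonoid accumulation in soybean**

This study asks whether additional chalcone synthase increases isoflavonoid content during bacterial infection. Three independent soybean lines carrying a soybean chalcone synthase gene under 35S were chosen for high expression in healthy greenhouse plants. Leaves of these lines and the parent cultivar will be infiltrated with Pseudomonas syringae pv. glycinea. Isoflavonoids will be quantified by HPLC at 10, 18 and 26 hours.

The enzyme in each sample comes from both native genes and the transgene, and infection can alter either source. Native induction may remove the lines' transcript advantage, while 35S output may weaken, continue or strengthen within roughly a day. Greenhouse values may therefore err in either direction. Because the evidence is sparse and differs between laboratories for unknown reasons, we will determine the response of each line directly.

Every HPLC sample will be ground and divided to provide RNA and protein. All genotypes will have untreated baselines and buffer-infiltrated controls at each harvest. Assays will detect native and transgenic chalcone synthase together, normalised to non-35S references whose stability under infection we have confirmed.

The primary expression measure will be the infected line's level divided by the infected parent's level at the same hour. We will also report retention, the infected line's level divided by its buffer control.

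Metabolite differences will be attributed to overexpression only for lines and times with a verified excess. Where excess protein is absent, unchanged isoflavonoids will be reported as inconclusive.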